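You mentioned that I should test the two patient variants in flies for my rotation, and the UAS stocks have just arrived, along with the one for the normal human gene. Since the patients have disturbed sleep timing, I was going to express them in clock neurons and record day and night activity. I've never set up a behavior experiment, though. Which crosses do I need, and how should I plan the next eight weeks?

Cross virgin Clk856-Gal4 females to males from each of the three UAS stocks. I'd choose that driver because tim-Gal4, though a reasonable substitute, also expresses in glia. For controls, cross the driver and each UAS stock separately to w1118, making seven crosses in all. Your key comparison is each variant against the normal human gene, so check that all three share a landing site and background.

Before attributing any day/night shift to the human gene itself, also cross matched UAS-lacZ, and ideally UAS-luciferase, to the driver and to w1118. With tim-Gal4, even unrelated proteins can shift that balance, and these crosses will show whether Clk856-Gal4 does the same.

Spend weeks 1 and 2 expanding stocks, collecting virgins and practicing with spare flies in the monitors. Set the crosses at 25°C at the start of week 3, with about ten virgins and five males each, and repeat them two weeks later. Offspring take about ten days to emerge.

In weeks 5 and 6, record 32 males per genotype, aged three to five days and without balancers, on 5% sucrose and 2% agar. Mix genotypes across monitors and collect one-minute bins for five days in a 12:12 cycle, then seven in darkness. Run the repeat in weeks 7 and 8 while you analyze the first set.

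Look at sleep onset, evening peak timing and free-running period, since day and night totals can hide a timing shift. Freeze spare heads to compare expression, too. If a variant does less than the normal gene, it may have lost function, and rescuing the fly mutant would be our next test.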